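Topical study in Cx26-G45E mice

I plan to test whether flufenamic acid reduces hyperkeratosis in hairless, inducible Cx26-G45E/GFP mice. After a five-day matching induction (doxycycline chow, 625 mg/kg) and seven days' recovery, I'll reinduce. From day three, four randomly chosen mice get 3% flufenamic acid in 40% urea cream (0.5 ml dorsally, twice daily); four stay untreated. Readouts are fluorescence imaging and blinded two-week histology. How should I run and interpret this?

Let's picture what the skin experiences. By day three of reinduction it is building up scale, and then twice a day we rub in a thick layer of 40% urea. At that strength urea is a keratolytic, used to soften calluses and nails. It hydrates and loosens the cornified layer, which then comes away with rubbing and grooming. The untreated skin gets none of this.

Could that effect be as large as the one we want from the drug? Easily, because we are repeatedly removing the very layer we score. Histology could show less hyperkeratosis with the mutant channels fully active. Fluorescence won't settle it, since hydration, scale removal and cream residue alter the optics, and GFP reports expression and tissue mass rather than channel activity.

Now let's follow the mouse back to its cage, where it licks the cream. Each application contains about 15 mg of flufenamic acid, so a 25 g animal has roughly 1,200 mg/kg applied daily. Swallowing or absorbing even a tenth is a substantial NSAID dose. Gut injury or reduced feeding is plausible, and eating less chow means less doxycycline and potentially weaker induction.

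As planned, we will probably see less scale in the treated mice, but we could not credit it to flufenamic acid. We need a group given the identical drug-free base on the same schedule, preferably switching both to a bland cream so that urea does not mask a drug effect. We should first pilot a smaller dose and volume, track weight and food intake, house groups separately and image cleaned skin before dosing. We then compare drug with vehicle, measuring cornified and living epidermis separately and checking transgene expression per cell. Only improvement beyond vehicle, with induction maintained, supports a drug effect.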